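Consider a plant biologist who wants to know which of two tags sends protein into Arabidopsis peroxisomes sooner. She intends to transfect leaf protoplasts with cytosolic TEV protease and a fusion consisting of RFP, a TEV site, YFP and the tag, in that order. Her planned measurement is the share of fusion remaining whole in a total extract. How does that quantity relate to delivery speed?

Intact protein measures delivery only if import protects it detectably. In baker's yeast, fast and slow tags can look equally cut, though only one reporter, assessed by eye, supports this, and plants may differ.

Location needs no such assumption. Cutting first leaves untagged RFP outside, while import first leaves it inside, even if cut afterward. Hence peroxisomal divided by cytosolic RFP brightness rises with import speed at matched protease levels.

She should rank by that confocal ratio, confirm without protease, and trust extracts only once they distinguish known fast and slow tags in protoplasts.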